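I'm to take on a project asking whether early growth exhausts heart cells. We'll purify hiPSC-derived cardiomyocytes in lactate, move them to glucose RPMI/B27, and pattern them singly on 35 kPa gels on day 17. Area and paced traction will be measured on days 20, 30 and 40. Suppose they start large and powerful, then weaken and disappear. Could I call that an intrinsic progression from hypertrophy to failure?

I'd be assigning a whole time course to the cells' own biology after watching it under a single set of conditions. Yet one culture choice can bring both an early benefit and a late cost. The rise needn't cause the fall at all.

The move to glucose is such a choice. It can increase size and force at day 20 and still leave cells weakening and dying earlier, most noticeably on stiff gels. That is our entire proposed phenotype, so I couldn't call it intrinsic. Lactate-fed cells can hold steady instead, possibly because they rely more on respiration. Labs disagree on this, so I need to test our line.

I'll keep the main cultures in purification medium right through day 40, since they shouldn't need glucose to recover. That means glucose-free RPMI with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate, renewed on alternate days. I'll run glucose alongside, add 10 kPa gels for both, and report retention with each cell's force divided by its day 20 value. If the collapse eases in lactate, feeding is part of the explanation.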